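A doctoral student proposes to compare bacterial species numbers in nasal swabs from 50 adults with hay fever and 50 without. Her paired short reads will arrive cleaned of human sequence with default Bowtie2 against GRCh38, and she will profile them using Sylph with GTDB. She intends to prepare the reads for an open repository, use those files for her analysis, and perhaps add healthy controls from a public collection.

**1. How should she prepare the repository files, and what will that do to her measurement?**

She should align the reads to T2T-CHM13 with Bowtie2 `--very-sensitive-local`, treating mates as unpaired, and remove both members of a pair if either aligns. She should allow over twice the default running time. This leaves fewer human reads, although finding none on a repeat of the same filter would be circular and would not prove anonymity.

She should also expect about two-thirds fewer species per sample, with lower Shannon diversity and higher evenness. Overall composition barely moves and simulated viral loss is negligible, so neither would alert her. Using GRCh38 for the strict pass would not avoid the drop.

**2. How should she choose the files for her diversity analysis?**

She should keep the delivered files and refilter 5 to 10 of them, including people from both groups. Next she should profile each version with the same Sylph settings and GTDB release, compare the counts, and list the species that disappear.

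Those species could be scarce bacteria whose reads were discarded, or spurious calls from residual human reads. Neither account is proven. The first thing to try is to collect the discarded reads and map them to T2T-CHM13 and to a few of the lost species' genomes. She should prefer the delivered version only if the reads both match the bacteria better than human and spread across the bacterial genomes. Reads piled onto one short stretch would not qualify. The repository gets the strict files in either case.

**3. When can she add the public controls?**

She can add them once their filtering matches hers. Otherwise, strictly filtered patients could look poor in species beside default-cleaned controls through processing alone. She should establish how the controls were cleaned, reprocess to match where possible, and report the settings and reference with every count. Controls that cannot be matched should be excluded from the richness comparison.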